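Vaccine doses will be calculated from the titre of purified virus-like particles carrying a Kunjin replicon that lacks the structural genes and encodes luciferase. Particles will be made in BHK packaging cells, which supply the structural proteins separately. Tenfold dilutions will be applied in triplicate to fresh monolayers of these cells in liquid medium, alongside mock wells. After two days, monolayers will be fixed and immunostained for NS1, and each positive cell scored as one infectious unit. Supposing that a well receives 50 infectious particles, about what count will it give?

Counting one positive cell per particle requires infection to stop at the first cell. The replicon lacks structural genes, but these monolayers are packaging cells, which supply them. Each infected cell can therefore release new particles, and liquid medium lets them reach both neighbouring and distant cells.

Is two days too short for that to matter? Kunjin release begins roughly 12 to 24 hours after entry, and NS1 becomes detectable on a similar timescale, so I expect at least one further round to stain. If each founder infected only ten to a hundred cells, 50 particles would yield 500 to 5,000 positives. A monolayer of roughly 100,000 cells would not limit that. Division of infected cells adds only about two- to fourfold by comparison.

I therefore expect far more than 50, roughly hundreds to thousands of positive cells, in clusters with scattered satellites and possibly more with further spread. The titre would be inflated and the vaccine underdosed, although the particles would still be single-round in recipients. I would titrate on Vero or ordinary BHK cells, fix at about 24 to 30 hours, and count adjacent daughter cells as one unit, which should give about 50.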